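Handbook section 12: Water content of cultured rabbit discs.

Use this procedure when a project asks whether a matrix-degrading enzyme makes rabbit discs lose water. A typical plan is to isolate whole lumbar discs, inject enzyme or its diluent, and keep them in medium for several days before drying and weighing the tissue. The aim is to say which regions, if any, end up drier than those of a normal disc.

1. Check your diluent controls before the main run. Compare their outer annulus with fresh tissue in about five rabbits, and use the data to choose group sizes. In bovine tail discs, control outer annulus can swell enough to make papain-treated tissue look dehydrated at near-fresh water content. That finding varies among labs, and rabbit discs may behave differently.

2. Randomly assign each rabbit's discs to day 0, diluent and enzyme groups. Two cultured groups reveal a gap, but only fresh tissue shows which of them departed from normal.

3. Wash all discs in the same way, and sample the day 0 group straight away, without injection or loading. Unequal soaking could itself alter water content.

4. Collect cultured discs together, at the same stage of any loading cycle, because compression and recovery move water.

5. Separate the outer annulus, inner annulus and nucleus, since pooling could hide a local shift. Bovine samples are about 50 mg each. Rabbit discs yield less, so take consistent portions and use a sufficiently sensitive balance.

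6. Weigh at once to limit evaporation, then lyophilize until the mass stops changing. Calculate water (%) = 100 × (wet − dry)/wet.

7. Estimate all three pairwise differences in each region. Include rabbit in the model, since discs from one animal are related, and adjust the confidence intervals for multiple comparisons. Accept two groups as matching only if the interval fits inside a margin fixed in advance. Even then, a match to day 0 does not establish that the enzyme did nothing.

8. Assay glycosaminoglycan in tissue and medium, because substantial digestion can leave hydration almost unchanged.

9. Report the diluent comparison as the enzyme's effect within culture and the day 0 comparison as the departure from fresh tissue. Record a region as drier than normal only when it is below day 0.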